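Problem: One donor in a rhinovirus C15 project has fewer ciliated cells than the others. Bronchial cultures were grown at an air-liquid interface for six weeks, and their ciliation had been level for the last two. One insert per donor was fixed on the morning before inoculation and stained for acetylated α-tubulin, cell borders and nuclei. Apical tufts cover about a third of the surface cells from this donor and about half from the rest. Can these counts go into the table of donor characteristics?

Counts like these arise because motile cilia are rich in acetylated α-tubulin, so each mature ciliated cell carries a bright tuft that can be tallied. Donors commonly differ in how many such cells they produce.

The tally can mislead after rhinovirus C infection. Within 12 hours, tubulin may disperse from the apex of a cell that still expresses the ciliated-lineage factor FOXJ1, and identity is then better assigned by FOXJ1. That effect rests on limited evidence, and laboratories disagree about it, so anyone scoring infected inserts should check both markers against mock cultures.

These inserts, however, were fixed before inoculation, and their ciliation had plateaued. The virus cannot have altered their staining. Score tufts in the usual way:

1. Choose several fields per insert by a fixed pattern, avoiding the membrane edge and any tears.
2. Confirm that each stack includes the whole apical surface, since an uneven membrane can carry cilia out of the imaged range.
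3. Use the same acquisition settings and tuft criteria for all donors, with the scorer unaware of donor identity.
4. Outline surface cells using the border stain. Counting every nucleus would add basal cells to the denominator.
5. Call each surface cell ciliated if it bears a clear apical tuft, and non-ciliated otherwise.
6. Divide tufted cells by all surface cells scored for each donor, and look at the spread among fields to make sure that one bare patch is not driving the result.

If the existing counts were made this way, enter them as the baseline percentage of surface cells bearing cilia, noting that each comes from one insert. No additional stain is needed. The low value is reasonably read as a less ciliated culture from that donor.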